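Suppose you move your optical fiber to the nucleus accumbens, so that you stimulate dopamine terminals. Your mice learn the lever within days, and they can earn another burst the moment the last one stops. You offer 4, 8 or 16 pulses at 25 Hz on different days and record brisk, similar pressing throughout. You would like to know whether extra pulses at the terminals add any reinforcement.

You cannot tell yet, because a mouse pressing flat out has no way to show you that something is better. So make it wait. After the light goes off, let the lever earn nothing for one second. If a burst invigorates pressing only briefly, a strong one will carry the animal across the pause, while a weak one will let responding die away.

Remove any training cues and give one burst length per session. Run ten-minute blocks with waits of zero, one, three, ten and zero seconds. Recovery at the end argues against fatigue. Take the square root of the presses in each block's final five minutes, and ask whether length and wait interact within animals. Count presses, because the schedule caps the rewards earned.

One second is only a starting guess, drawn from limited work on cell bodies, and labs get different answers. Three seconds can depress mouse responding for every train, yet rats can learn to work through twenty. Pilot it at your terminals. Try five to ten presses per reward too. That can separate frequencies in rats, though it may not separate lengths, and heavier demands can extinguish pressing.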